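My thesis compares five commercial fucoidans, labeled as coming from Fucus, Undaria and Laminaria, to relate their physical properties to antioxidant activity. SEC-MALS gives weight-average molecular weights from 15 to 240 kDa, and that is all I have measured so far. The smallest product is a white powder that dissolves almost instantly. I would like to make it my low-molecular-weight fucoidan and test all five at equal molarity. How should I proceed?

First establish that each powder is fucoidan, because even a product showing only mannitol on sugar analysis can return a polymer-sized SEC-MALS value. Send every lot, as received, for acid hydrolysis with sugar chromatography, carbon and sulfur analysis, and infrared spectroscopy. Look for substantial fucose per gram, a sulfate band at 1210–1260 cm⁻¹, and sulfates per sugar, estimated as 2.25 × (%S/%C), well above zero. Replace anything lacking fucose or sulfate. Until then, give only lot numbers and mass concentrations, and describe each as "sold as fucoidan, identity unverified."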